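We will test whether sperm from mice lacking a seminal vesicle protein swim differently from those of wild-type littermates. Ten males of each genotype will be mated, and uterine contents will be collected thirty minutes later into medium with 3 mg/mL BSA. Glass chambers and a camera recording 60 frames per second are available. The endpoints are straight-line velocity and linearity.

Chamber qualification will precede any genotype comparison. BSA leaves most fresh ejaculated mouse sperm stuck head first to glass, where they keep beating and depress both endpoints. Gland secretions probably contribute, so this knockout could change adhesion and merely appear to change swimming. Discarding stuck cells on bare glass would leave a small, possibly biased subset.

Both glass faces will receive molten 0.5–1% agarose, drained and dried to a film. Chambers about 100 µm deep will be rehydrated at 37°C before loading.

As the coating is unproven for these samples, fresh ejaculates of each genotype will be loaded in parallel onto coated and untreated glass. Epididymal cells will not be substituted, since they would pass on either. We will require no more than about 10% of motile sperm to show brief or lasting head attachment, with tail activity maintained. Failing that, we will evaluate poly-HEMA.

Filming will start five minutes after collection. Endpoints will come from attachment-free tracks, accompanied by each male's attached percentage. Should those percentages differ by genotype, we will also analyze all motile tracks.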